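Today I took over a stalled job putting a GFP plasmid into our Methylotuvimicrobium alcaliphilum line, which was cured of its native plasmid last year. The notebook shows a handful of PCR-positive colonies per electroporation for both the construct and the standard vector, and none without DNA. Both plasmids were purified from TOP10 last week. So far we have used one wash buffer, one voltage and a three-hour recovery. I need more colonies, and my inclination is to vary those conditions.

Is there any reason to remake the DNA first? There would be if it came from a host without Dcm, such as BL21, or without both Dam and Dcm, such as JM110. Those preparations can fail completely in this organism, and tuning the pulse would then be wasted effort. But ours came from TOP10, which supplies both methylation marks. Competition from the native plasmid cannot be the trouble either, because this line no longer carries it. Ordinary optimization is the right next step.

I'll keep the existing preparations for every run. Recovery comes first, with our three hours set against overnight and a longer incubation, all without antibiotic. Then I'll compare wash buffers and a range of voltages. Each session will include the standard vector and cells pulsed without DNA.

I'll repeat the comparisons about three times and divide each colony count by the product of micrograms added and fraction plated. After checking colonies by PCR, I'll adopt whichever combination is consistently best.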